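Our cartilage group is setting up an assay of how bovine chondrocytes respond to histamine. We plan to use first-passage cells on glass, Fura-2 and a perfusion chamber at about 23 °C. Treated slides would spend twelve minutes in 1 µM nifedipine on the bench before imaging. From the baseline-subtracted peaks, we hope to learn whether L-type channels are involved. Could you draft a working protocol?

The main change I would make is to bring the bench incubation into the recording. In WI-38 lung fibroblasts, nifedipine alone increases the Fura-2 signal at your dose and temperature. Whether chondrocytes do likewise needs checking, because subtracting an already raised baseline could create apparent inhibition, and a continuing rise could cover up true inhibition.

1. Capture two minutes in plain buffer.

2. Perfuse fresh nifedipine from a darkened reservoir for the entire twelve minutes, with the illumination planned for the assay. Treat sister slides with matched solvent. Close both runs with histamine to verify that the cells can respond.

3. Inspect the period before histamine. If the solvent trace climbs, correct the solvent or solution exchange and repeat. If only the nifedipine trace climbs, remove that drug from the protocol. This identifies a drug effect without explaining it. If both are level, carry nifedipine forward.

4. Depolarise fresh slides. Start with about 50 mM KCl and take out equimolar NaCl to preserve osmolarity. A weaker stimulus such as 20 mM could miss channels that are present.

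5. If calcium enters, apply a structurally unrelated L-type blocker, such as verapamil, first alone, then with KCl, then with histamine. Test nifedipine against KCl too if it passed step 3. These steps are a reasoned starting point rather than a validated chondrocyte protocol.

6. If depolarisation does nothing, withdraw and restore extracellular calcium to explore other routes. Pretreat with 20 µM RN-1734 for TRPV4 and 20 µM BTP-2 for store-operated entry. Those doses are workable in WI-38 cells, so check them in yours, remembering that the interpretation depends on their selectivity.

Return to bench incubation if nifedipine is silent alone and blocks KCl-evoked entry at your settings. Otherwise, report L-type involvement only when another blocker leaves the baseline undisturbed and reduces the responses to both stimuli.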